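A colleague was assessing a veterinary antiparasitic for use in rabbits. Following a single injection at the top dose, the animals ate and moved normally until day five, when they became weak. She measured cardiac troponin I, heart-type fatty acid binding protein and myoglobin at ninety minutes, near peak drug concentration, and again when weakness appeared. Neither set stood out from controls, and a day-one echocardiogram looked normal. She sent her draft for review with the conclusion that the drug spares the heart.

The draft can claim only that markers were not raised at ninety minutes or on day five. Injury may start hours after the drug peaks, release proteins while the rabbits seem well, and stop releasing them before weakness develops. A sick rabbit with a damaged heart can therefore have normal blood values. An early echocardiogram can also miss the injury.

The repeat should go as follows, with the second step mattering most.

1. Use the observation records to establish how long every rabbit looks well.
2. Collect blood at about 24 and 48 hours, adding 6–8 hours if feasible. Advance the 24-hour draw if it would fall close to the first signs.
3. If resources permit, map the response at roughly 2, 6, 12, 24, 36, 48 and 72 hours, respecting humane endpoints. The last point is useful because rabbit troponin can keep climbing through three days. Retain the first clear increase and a later time that is still high.
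4. Sample sick animals once the earlier period is covered. Troponin can peak in moribund rabbits, but a normal value then excludes little.
5. Bleed vehicle controls at the same hours by the same technique, avoiding cardiac puncture. Seek agreement among the markers and favor troponin, since skeletal muscle also supplies the other two.
6. Preserve heart tissue in glutaraldehyde for electron microscopy, including from rabbits euthanized for illness. Light microscopy may reveal necrosis at around 72 hours in this species, but it is an unreliable substitute for well-timed blood. Clean slides or scans should not override raised troponin.

These hours come from sparse experience with one injected protein, and laboratories differ on whether troponin drops after 36 hours or stays up at 48. She should check the pattern for this drug with the time course before making the schedule routine.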